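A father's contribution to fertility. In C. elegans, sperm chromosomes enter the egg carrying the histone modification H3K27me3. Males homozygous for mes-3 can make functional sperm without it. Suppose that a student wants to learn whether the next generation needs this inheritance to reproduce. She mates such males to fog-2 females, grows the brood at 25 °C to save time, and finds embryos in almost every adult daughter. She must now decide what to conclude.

She can conclude only that these mothers produce fertile daughters at this temperature. A feminizing mutation looks like a mere device for preventing selfing, but here it appears to help create the sensitivity being measured. The sterility is reported to require mes-3/+ mothers that are also fem-2 homozygotes. Even their heterozygous offspring are mostly sterile when the sperm is unmarked, so zygotic rescue is a poor first explanation.

Her next step is a positive control using mes-3(bn35)/hT2-GFP; fem-2(b245ts), kept at 15 °C. She shifts L4 hermaphrodites to 24 °C and selects green daughters that cannot self. She mates them to non-green males or their green brothers, both raised at 15 °C, and keeps the crosses and broods at 15 °C. Over at least three independent repeats, she compares sterility between sperm types within each offspring genotype, running her original design alongside.

Once the control works, she can alter the feminizing mutation and rearing temperature one at a time, leaving maternal temperature history unchanged. This is worthwhile because the background requirement is thinly documented, and cool rearing has not been proved essential.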